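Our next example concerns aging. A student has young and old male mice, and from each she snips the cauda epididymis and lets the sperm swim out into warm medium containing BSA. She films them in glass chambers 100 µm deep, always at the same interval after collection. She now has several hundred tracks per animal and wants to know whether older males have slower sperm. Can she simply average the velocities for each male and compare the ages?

These sperm came straight from the epididymis, and that makes her plan reasonable. Glass becomes troublesome with ejaculated mouse sperm, most of which stick by the head even in albumin, probably because accessory gland secretions change their surface. For those, you would need a nonadhesive coating verified on fresh ejaculates. Her cells never met those secretions, and with BSA present only a small minority will attach. So she keeps her ordinary chambers, gives the videos the usual quality check, calculates a mean velocity per male, and compares young with old.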